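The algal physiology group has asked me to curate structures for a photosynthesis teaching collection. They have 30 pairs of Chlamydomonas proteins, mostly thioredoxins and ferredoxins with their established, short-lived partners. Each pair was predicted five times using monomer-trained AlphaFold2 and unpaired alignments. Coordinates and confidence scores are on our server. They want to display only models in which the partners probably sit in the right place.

I should select on cross-interface energy, calculated after constrained relaxation, and use AlphaFold's confidence as corroboration. Misdocked predictions of this kind are often two good folds just brushing each other. They can earn a high overall pLDDT while having hardly any favourable interaction. Restricting pLDDT to the interface makes it only slightly more useful than pTM. It comes close to energy if I seek only near-perfect structures, but an approximately correct pose is useful for teaching too.

Preparation will be Rosetta FastRelax on everything, since a few overlapping atoms could otherwise ruin a sound model's score. Both backbone and side chains stay tethered to their original coordinates, with constraint ramping off. Packing gets the input side chains plus -ex1 and -ex2 rotamers, and I will permit His/Asn/Gln flips and hydrogen optimisation.

Scoring will use InterfaceAnalyzer and REF15. I will list cross-interface binding energies from most negative upwards and pencil in a line near −16 Rosetta units, keeping those at least that favourable.

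Beside each energy I will record pTM and the average pLDDT of residues within 4 Å of the opposite chain, or zero when there are none. Values over 0.8 or about 84, respectively, back up the pose. Doubly supported entries go in first, while good-energy entries with modest confidence remain eligible.

Calibration matters because redox partners can have small interfaces, and both size and relaxation protocol affect energy. Reports from other groups are also mixed. I will process comparable solved complexes identically, place the line where sensitivity plus specificity peaks, and bootstrap whole complexes for uncertainty. After excluding models with no contacts, I will check that energy still does better than interface area.

The captions will claim only a probable pose for a known interaction, without calling it that pair's best. Obligate assemblies or AlphaFold-Multimer additions would need their own validation.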